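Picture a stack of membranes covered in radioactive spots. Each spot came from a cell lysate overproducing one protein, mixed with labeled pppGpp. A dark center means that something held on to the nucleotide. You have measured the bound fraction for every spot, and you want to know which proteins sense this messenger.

Each dark center sums the binding of everything in that lysate, including GTP-binding proteins that accept pppGpp. A selective sensor can get lost in that crowd, and following up only the darkest spots will never retrieve it. So spot the whole library again with 100 µM nonradioactive GTP, which should mute the crowd. Within each plate and condition, calculate Z as bound fraction minus the mean, all divided by the standard deviation. Follow up scores above 2.5 in either condition. The evidence for extra discoveries is slim, so confirm yours with pure protein.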